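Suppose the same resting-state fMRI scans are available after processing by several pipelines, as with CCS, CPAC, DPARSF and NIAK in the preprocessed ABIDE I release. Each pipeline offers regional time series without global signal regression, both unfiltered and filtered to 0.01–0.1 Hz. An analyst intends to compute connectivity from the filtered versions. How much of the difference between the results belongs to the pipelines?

Write a pipeline's unfiltered series as U and its "filtered" series as F. Band-passing removes frequencies, so it makes max|F − U| positive. Zero means both or neither were filtered; a sharp spectral drop above 0.1 Hz indicates both. Compute the difference and spectra for a few subjects. In these ABIDE I series, NIAK gives zero and is not band-passed, whereas the other three are filtered. Comparing F therefore measures pipeline plus filtering. Comparing U removes the filtering term, though NIAK's much weaker connectivity remains, its cause unresolved. Use U throughout.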